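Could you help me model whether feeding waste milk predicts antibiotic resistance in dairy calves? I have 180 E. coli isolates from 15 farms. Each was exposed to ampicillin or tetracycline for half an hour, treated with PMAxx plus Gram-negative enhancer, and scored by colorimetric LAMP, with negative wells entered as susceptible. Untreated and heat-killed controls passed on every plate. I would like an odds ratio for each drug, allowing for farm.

Your ampicillin tubes contained enhancer. That combination can silence resistant E. coli as completely as heat killing, so some "susceptible" entries may be wrong. Your controls would still pass, because unexposed cells tolerate enhancer. Repair the outcome variable before modeling it.

1. Recode ampicillin negatives as indeterminate.
2. Incubate known resistant and susceptible strains, at about 10^7 CFU/mL, for 30 minutes at 37°C with 16 µg/mL ampicillin, 8 µg/mL tetracycline or no drug. Include heat-killed and no-template controls.
3. Split each into no dye, 25 µM PMAxx, and PMAxx with 1× enhancer. Allow 10 minutes in darkness, then illuminate for 10 minutes on ice.
4. For each drug, keep the condition where exposed resistant cells stay near the live signal and susceptible cells turn negative. Expect dye alone for ampicillin. Tetracycline probably needs the enhancer, since susceptible cells can otherwise look resistant.
5. Retest with both exposed strains on every plate, repeating plates where either fails.

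These expectations rest on few strains, so confirm the retested calls and a selection of tetracycline calls by broth microdilution. Then fit each drug's logistic regression with a random intercept for farm.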